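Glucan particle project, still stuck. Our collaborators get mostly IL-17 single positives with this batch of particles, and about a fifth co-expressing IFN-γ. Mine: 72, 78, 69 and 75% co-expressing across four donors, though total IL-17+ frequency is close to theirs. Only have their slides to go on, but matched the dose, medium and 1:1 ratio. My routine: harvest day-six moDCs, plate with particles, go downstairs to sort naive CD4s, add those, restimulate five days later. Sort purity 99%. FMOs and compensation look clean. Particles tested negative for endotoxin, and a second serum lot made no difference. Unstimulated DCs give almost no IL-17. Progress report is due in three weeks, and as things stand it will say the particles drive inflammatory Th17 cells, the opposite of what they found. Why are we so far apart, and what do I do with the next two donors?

My best bet is timing. Your DCs see particles only for the length of a sort before T cells arrive, whereas your collaborators may pretreat for a day or two, a detail slides easily omit. Glucan sensing through dectin-1 induces integrin αvβ8, which activates latent TGF-β and so restrains IFN-γ, but this takes many hours. T cells added early start responding without that restraint, and five days of co-culture don't make up for it. That can flip the phenotype with little change in total IL-17. Ask them today how long they pretreat and whether they wash, and get the full protocol.

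Next likeliest is too little active TGF-β regardless of timing, perhaps from differences in DC preparation. Third is a different readout day or restimulation method.

Split each donor's DCs across these arms, staggering particle addition so all receive the same sorted T cells together:

- Run your usual routine, plus the unstimulated control.
- Pretreat for 48 hours and add T cells without washing.
- Use your usual timing with fresh, active TGF-β1 at 20 ng/mL.
- Pretreat for 48 hours, then co-culture with a TGF-β receptor II blocking antibody at 5 µg/mL, alongside an isotype.
- Pretreat for 48 hours, wash, and recount to keep the ratio at 1:1.
- Use your usual timing with an IL-12p70-specific neutralizing antibody at 10 µg/mL, alongside an isotype, since early IL-12 also drives IFN-γ. Avoid anti-p40, which also blocks IL-23.

Prioritize the first three if cells are short. Your particles' kinetics may differ from curdlan's, so freeze supernatants at T cell addition and 24 hours later for IL-12p70 and active TGF-β. Use reporter cells for the latter, as an acid-activated ELISA reads total TGF-β.

If pretreatment brings co-expression toward 20%, adopt it. If TGF-β1 does the same and receptor blockade undoes the pretreatment effect, delayed TGF-β activation is the likely reason. If washing is also needed, early soluble cytokines are implicated. Rescue only by anti-IL-12 or TGF-β points to cytokine balance, so compare monocyte isolation and DC culture methods, and check type I interferon, since too little or too much can prevent TGF-β activation. If nothing shifts, swap FCS files and run one shared donor in both labs with identical restimulation.

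Start both donors now, since each takes about thirteen days. For the report, hold off on calling the particles inflammatory, as all four donors shared the same timing. For now, write that they induce IL-17 at frequencies similar to your collaborators', with 69 to 78% IFN-γ co-expression when T cells are added shortly after the particles (give the hours), and that pretreatment time is being tested.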